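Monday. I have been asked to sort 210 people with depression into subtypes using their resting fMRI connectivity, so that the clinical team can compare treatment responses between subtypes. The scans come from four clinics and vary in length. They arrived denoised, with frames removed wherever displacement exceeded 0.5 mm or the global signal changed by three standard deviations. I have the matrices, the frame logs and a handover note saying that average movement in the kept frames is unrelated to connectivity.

Clustering will pick up any widespread difference between people, so what else could separate these matrices? Frame loss could. The handover average was taken after the worst movements were deleted, and it doesn't record how much went missing. Someone with half a scan left can have ordinary mean motion and noisy or biased connectivity. I could end up calling those people a subtype.

My first job is therefore to extract the number scrubbed and the proportion retained from the logs, and put them beside mean displacement over retained frames.

Next I'll fix 1,000 random grey matter voxels and correlate each connection among them with each measure across patients. I'll work clinic by clinic, since site differences could confound pooled correlations. Permuting each measure within a clinic gives its null distribution. The overlap is the area under the lower of the observed and null density curves, and I want over 95% for all three measures.

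If anything fails, I'll reconsider denoising and inspect individuals. Each person's connectivity distribution should peak near zero with a slightly positive mean. I'll exclude corrupted images, unfixable normalisation failures and extreme outliers. Using this sample's quartiles and interquartile range, that means retention below Q1 − 3 × IQR or motion above Q3 + 3 × IQR. Counts would penalise the longer scans, so I'll judge loss by proportion.

Then I'll recompute all three checks. If one is still low, I can remove the patients with the lowest retention one at a time, stopping when everything passes. If that takes many exclusions, I'll change the denoising instead.

All of this gets frozen before clustering, and I'll report every overlap before and after exclusions. The cutoff is a convention with thin support, and excluding people until I pass makes passing less persuasive. It also won't prove that links to treatment response are unbiased, so I'll plot retention by subtype at the end.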